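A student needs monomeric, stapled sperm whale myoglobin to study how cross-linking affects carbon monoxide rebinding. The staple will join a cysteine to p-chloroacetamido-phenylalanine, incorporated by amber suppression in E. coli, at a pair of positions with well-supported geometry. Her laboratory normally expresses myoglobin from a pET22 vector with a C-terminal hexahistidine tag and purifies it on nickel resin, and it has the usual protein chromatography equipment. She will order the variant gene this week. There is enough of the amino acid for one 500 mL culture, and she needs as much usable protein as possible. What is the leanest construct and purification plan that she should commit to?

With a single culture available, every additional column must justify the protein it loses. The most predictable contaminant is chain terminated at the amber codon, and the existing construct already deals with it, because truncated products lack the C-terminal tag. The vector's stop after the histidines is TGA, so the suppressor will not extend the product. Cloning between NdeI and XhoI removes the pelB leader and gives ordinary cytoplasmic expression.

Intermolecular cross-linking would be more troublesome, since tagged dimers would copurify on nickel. What if some staples were still open when the cells were lysed? Those chains would be crowded onto resin with their electrophiles intact, and any that joined a neighbor would be permanently lost. A well-placed cysteine ought to compete strongly, so chemistry alone cannot tell her whether this matters.

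The pattern had to be found experimentally: with a His tag and nickel purification, these myoglobins are prone to dimers and oligomers, while tag-free versions purified by cation exchange are largely monomer. Support for this is modest, the amounts vary, and crowding is merely one possible cause. Still, she cannot replace lost material, so the tag's help with truncation is not worth that risk.

She should order the variant with a TAA stop ahead of the histidines and use one SP Sepharose step in 20 mM potassium phosphate, pH 6.0, eluting from 10 to 500 mM NaCl. After a night near pH 8.5 to encourage closure, she can exchange into pH 7.0 buffer. SDS-PAGE of the fractions will expose fragments or dimer, and intact mass will confirm stapling.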